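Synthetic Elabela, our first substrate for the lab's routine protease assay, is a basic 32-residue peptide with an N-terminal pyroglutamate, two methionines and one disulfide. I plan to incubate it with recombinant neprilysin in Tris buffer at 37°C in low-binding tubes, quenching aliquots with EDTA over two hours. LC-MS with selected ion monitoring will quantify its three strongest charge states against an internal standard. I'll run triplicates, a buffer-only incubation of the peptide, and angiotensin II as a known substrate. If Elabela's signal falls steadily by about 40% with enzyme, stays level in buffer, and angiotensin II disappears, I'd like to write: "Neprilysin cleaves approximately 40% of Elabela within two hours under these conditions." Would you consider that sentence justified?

Your measurement would show that the signal for intact Elabela falls when the enzyme preparation is present. The sentence says that peptide bonds were cut and that neprilysin cut them, so it depends on what else could produce that fall.

A basic peptide can stick to tubes, but low-binding plastic and a level buffer control largely dispose of simple wall loss. Ion suppression from the enzyme stock should be roughly constant across aliquots, giving an offset rather than a steady decline. The same goes for a shift in charge distribution, which monitoring three states also cushions. The pyroglutamate blocks ordinary aminopeptidases but does not prevent internal cleavage.

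The methionines and disulfide are harder to dismiss. Oxidizing one methionine adds 16 Da, which moves even a highly charged ion out of a typical selected ion window. Disulfide exchange with a protein or a small thiol could likewise remove the monitored species with its backbone intact. Your buffer control shows that these reactions are negligible in buffer, but it lacks whatever comes with the enzyme, possibly including trace metals, peroxides from stabilizers or carrier protein. Such chemistry could progress steadily over two hours and look just like digestion. A contaminating protease could also cause the decline, particularly in a peptide rich in basic cleavage sites.

Angiotensin II does not settle this. Its disappearance supports the preparation being active, but it contains neither methionine nor cysteine, and at eight residues it says little about whether a much longer peptide enters neprilysin's enclosed active site. Triplicates would reproduce any of these effects faithfully. Cleavage by neprilysin is quite plausible, but monitoring only the parent cannot distinguish it from the alternatives.

So I would not yet consider the sentence justified. Those results would support "The intact Elabela signal fell by approximately 40% over two hours with the neprilysin preparation." To claim cleavage, make two additions. Acquire full-scan spectra across the time course, looking for fragments and for modified intact peptide, including the 18 Da gain from a cut within the disulfide loop. Also run the same enzyme preparation with thiorphan. If cleavage products accumulate without appreciable oxidation, and thiorphan prevents both their appearance and the loss of parent, write your sentence as it stands.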